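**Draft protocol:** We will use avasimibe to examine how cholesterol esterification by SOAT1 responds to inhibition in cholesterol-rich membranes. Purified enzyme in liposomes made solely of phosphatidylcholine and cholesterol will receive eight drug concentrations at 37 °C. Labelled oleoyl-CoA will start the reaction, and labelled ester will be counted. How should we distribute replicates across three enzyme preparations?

**Comments:** A drug's effect is being assigned to one enzyme, which can mislead whenever something else it affects feeds into the readout. In activated human CD4+ T cells, avasimibe also suppresses glucosylceramide synthase, raising membrane ceramide and lowering hexosylceramide, so SOAT can get undeserved credit.

That route requires the synthase and its substrates. These liposomes contain neither, so reduced ester formation can be read as SOAT1 inhibition, and ordinary replication will do.

1. Run all eight concentrations in triplicate with each preparation, including vehicle and enzyme-free blanks.
2. Stop the reactions while ester formation is still linear.
3. Subtract blanks, normalise to vehicle, and fit one curve per preparation.
4. Report the mean and spread of the three fitted potencies.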